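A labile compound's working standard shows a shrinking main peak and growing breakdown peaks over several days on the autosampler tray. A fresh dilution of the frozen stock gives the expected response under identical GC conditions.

The working standard is degrading on the tray. The normal response from a fresh dilution shows that the stock and GC are fine. Discard the old solution, dilute daily from single-use frozen aliquots, and repeat any work calibrated against it, since those results may read high.

If you need it to last longer, compare these changes over 48 hours against an unchanged vial and a fresh dilution:

- Chill one vial, since warmth is the likeliest cause. If that works, cool the tray or load short batches.
- Wrap one in foil, and switch to amber vials if it helps.
- Prepare one in fresh, dry solvent in a deactivated vial to limit water and acidity.

Your samples may degrade too, so keep them frozen until needed and bracket them with fresh checks.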